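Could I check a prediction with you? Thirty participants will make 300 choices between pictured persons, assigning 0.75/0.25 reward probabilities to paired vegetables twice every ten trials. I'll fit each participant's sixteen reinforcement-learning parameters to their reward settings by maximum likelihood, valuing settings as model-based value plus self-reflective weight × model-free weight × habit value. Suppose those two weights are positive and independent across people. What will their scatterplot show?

Let's sit in a participant's chair. We choose between persons, collect rewards and gradually build habits, with our model-free weight governing how strongly those habits drive our choices. Every ten trials we pause and set the vegetable probabilities. Our habits should easily survive that short pause, so the state we care about is still there. But what reaches our setting is habit value multiplied by both weights. If we have strong habits and little self-reflection, we can make exactly the same settings as someone with weak habits and plenty of it.

Now let's see what the fit receives. It scores only the 60 settings. The 300 choices supply the learning history, but aren't themselves being predicted. With the valuation you describe, weights of 2 and 0.5 have exactly the same likelihood as 1 and 1, or 0.5 and 2. So the trade-off is complete: we can estimate the product, and the optimiser stops somewhere along a curved ridge, depending on starting values and bounds. More settings wouldn't help. We'd escape only if the model-free weight also entered the likelihood separately.

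Could real differences between people mask this? Different products put people on different ridges, and sixteen parameters fitted to 60 decisions will make those products noisy. That blurs the pattern, and identical starting values could even line the estimates up positively, but none of it recovers the separate weights.

So we shouldn't expect the true independent cloud. Most likely we'll see a spurious negative, roughly hyperbolic or L-shaped scatter, with some points at the bounds and its exact shape set by the optimiser. We should either report only the product or fit choices and settings jointly, so the choices constrain the model-free weight. Even then, underestimating that weight inflates the other, so we should simulate independent weights and refit them before interpreting any correlation.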